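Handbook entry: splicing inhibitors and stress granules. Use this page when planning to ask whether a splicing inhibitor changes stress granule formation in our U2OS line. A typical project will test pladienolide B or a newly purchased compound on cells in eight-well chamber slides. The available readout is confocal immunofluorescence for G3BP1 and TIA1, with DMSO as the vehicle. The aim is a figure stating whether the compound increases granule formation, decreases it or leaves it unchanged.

1. Run DMSO and compound both with and without arsenite (0.25 mM, final 30 min). Resting cells have almost no granules to lose, so drug versus DMSO alone misses suppression. Isoginkgetin (100 μM, 4 h) and pladienolide B (0.5 μM, 24 h) each nearly abolish the arsenite response.

2. Check that arsenite alone gives granules in most cells. If it does not, adjust the dose first, since a weak response leaves little room to see a decrease.

3. Score granule area and the percentage of positive cells at several pretreatment times. After 6 h of pladienolide B, granules are smaller but still present, and a percentage can overlook that.

4. If the compound alone produces puncta, co-stain for eIF3b, eIF4B and RPS6. Separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM), with canonical granules as controls. Weigh all the results together. G3BP1 and TIA1 cannot settle identity, because madrasin (30 μM, 4 h) induces puncta that carry both, yet lack the other three markers and resist both drugs.

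5. Confirm suppression with SF3B1 siRNA (72 h) or a second inhibitor other than madrasin, which still allows granules in most stressed cells. Also try another stressor, such as thapsigargin (1 μM, 1 h), to check that the effect extends beyond arsenite. These are workable confirmations, not shown to be the best ones, and they do not prove that your compound acts through splicing.

Why do granules fail to form? The likely reason is that the cytoplasm runs short of the mRNA they are built from, but this is only partly tested. Isoginkgetin might instead affect translation or condensation, and the cause of madrasin puncta is unsettled. None of this alters the steps. Report suppression when arsenite granules are consistently fewer or smaller, and call drug-induced puncta stress granules only when step 4 supports it.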